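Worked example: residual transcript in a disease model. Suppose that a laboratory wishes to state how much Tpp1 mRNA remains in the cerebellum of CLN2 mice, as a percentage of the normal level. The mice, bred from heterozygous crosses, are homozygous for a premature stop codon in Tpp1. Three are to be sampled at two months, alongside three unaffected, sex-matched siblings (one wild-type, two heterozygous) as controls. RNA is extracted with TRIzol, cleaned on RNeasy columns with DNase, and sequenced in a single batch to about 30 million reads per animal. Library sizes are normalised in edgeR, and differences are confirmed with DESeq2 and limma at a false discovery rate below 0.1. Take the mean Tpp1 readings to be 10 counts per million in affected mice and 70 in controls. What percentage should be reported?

The laboratory should report roughly 10% of the wild-type level, as an estimate. Dividing 10 by 70 gives 14%, but that is a percentage of a mixed control group whose Tpp1 expression is itself below normal.

Do the heterozygotes matter, given that they are healthy? For most genes they would probably be adequate controls. Here, however, we are measuring the very transcript that carries the mutation. A premature stop codon commonly triggers nonsense-mediated decay, consistent with the low reading in affected mice, and the same loss will affect the mutant allele in each carrier. Two of the three controls are carriers.

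We can estimate the distortion by assuming that each allele contributes independently. Let the wild-type level be W. Two mutant alleles give 10 counts per million, so a heterozygote gives W/2 + 5. The control mean is then (W + 2 × (W/2 + 5))/3 = 70, which gives W = 100. Heterozygotes should read about 55, and affected mice retain 10/100, or 10%. Using the pooled controls overstates the residual level by about two-fifths. Agreement among edgeR, DESeq2 and limma cannot correct this, because all three use the same baseline.

The laboratory should inspect the controls by genotype and check that the wild-type animal reads near 100. Since that is only one mouse, a firm percentage requires additional age- and sex-matched wild-type animals, with those alone used as the denominator.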